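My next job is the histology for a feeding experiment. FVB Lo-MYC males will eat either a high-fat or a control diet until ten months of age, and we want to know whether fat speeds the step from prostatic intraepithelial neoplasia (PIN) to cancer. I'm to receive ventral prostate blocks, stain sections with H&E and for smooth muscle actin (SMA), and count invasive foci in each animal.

Ordinarily I'd read a missing SMA sheath as invasion, but that risks inflating my counts, because Lo-MYC cribriform PIN often loses almost all its SMA while keeping some basal cells. I'll require extension into stroma and add p63 on adjacent sections. Whether a complete SMA gap with surviving basal cells already signals invasion is unsettled, so I need two tallies. Buds entering stroma through gaps will be apparent microinvasion, even with basal cells. Infiltrating glands without basal cells, confirmed deeper, will be unequivocal carcinoma. I'll report both for each diet.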